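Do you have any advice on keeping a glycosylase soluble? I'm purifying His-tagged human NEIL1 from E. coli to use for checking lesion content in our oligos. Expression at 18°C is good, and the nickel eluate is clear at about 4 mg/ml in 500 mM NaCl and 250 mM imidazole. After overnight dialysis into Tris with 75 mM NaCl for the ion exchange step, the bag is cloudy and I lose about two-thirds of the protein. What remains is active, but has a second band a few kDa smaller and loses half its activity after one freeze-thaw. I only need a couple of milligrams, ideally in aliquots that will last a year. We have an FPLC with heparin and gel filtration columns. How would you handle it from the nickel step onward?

I'd skip the dialysis and go straight onto heparin the same day. The long spell in low salt is the likeliest cause of the precipitation, and it also gives proteases time to clip NEIL1's disordered C-terminal tail, which would explain a smaller band with activity retained.

Add 1 mM EDTA and then 1 mM DTT to the nickel eluate, along with protease inhibitors, and keep everything cold. NEIL1 has a zincless finger, so EDTA is fine. Just before loading, dilute gradually to about 200 mM NaCl with 25 mM HEPES pH 7.5, 10% glycerol and 1 mM DTT. Try 100 µl first and spin it to check for precipitation. If it clouds, stay nearer 300 mM, saving the flow-through in case binding is weaker.

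Wash the column in loading buffer and elute with a gradient to 1 M NaCl over about 20 column volumes. Run a gel before pooling, because the clipped form has lost basic residues and may elute earlier. Gel filtration is unlikely to resolve a difference of a few kDa, so use it only for aggregates or other contaminants, in the same buffer with 300 mM NaCl. For checking oligos, a little clipped protein is harmless, and you can afford to pool narrowly.

For storage, aim for 1 to 2 mg/ml in HEPES with about 300 mM NaCl, 1 mM DTT or 0.5 mM TCEP, and 20% glycerol. Snap-freeze single-use aliquots of 10 to 20 µl and keep them at −80°C, where a year is realistic. Test one after thawing. If freezing still costs activity, keep it unfrozen in 50% glycerol at −20°C and recheck it every few months. Make working dilutions fresh in buffer containing 0.1 mg/ml BSA.

When measuring lesion content, titrate the enzyme until cleavage plateaus on annealed duplex, so that lost activity cannot masquerade as missing lesion. An undamaged duplex alongside will reveal any contaminating nuclease.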